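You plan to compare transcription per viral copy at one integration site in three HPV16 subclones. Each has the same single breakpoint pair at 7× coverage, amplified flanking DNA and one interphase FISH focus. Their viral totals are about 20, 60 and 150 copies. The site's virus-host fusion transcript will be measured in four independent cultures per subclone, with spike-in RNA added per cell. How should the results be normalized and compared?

Unstable reference genes often undermine such comparisons, but the spike-in removes the need for them.

The difficulty is that the numerator comes from one place, whereas the available denominator comes from the entire cell. Such a ratio is too low whenever some of the counted units lie elsewhere. Finding only one place is weak reassurance if the search depends on boundaries, since an uninterrupted block of repeats has only two, whatever its size.

Here the fusion RNA belongs to the mapped virus-host array, but the totals would also include any virus-only tandem array. These can go unnoticed, probably because shallow sequencing misses their junctions and interphase FISH merges or overlooks their signals. The site's count could be overstated slightly or severalfold. Three identical, equally active mapped arrays could thus appear to show progressive silencing as copy number rises.

The copies must therefore be divided among arrangements before normalization. One breakpoint pair and one focus do not establish a single array, even if viral and flanking amplification agree. Using the same passages as for RNA, exclude episomes by Southern blotting with a non-cutting enzyme, then blot a single-cutter digest. Head-to-tail repeats give a 7.9 kb band, and alternating repeats give predictable junction bands. The junction bands' share of the viral signal, f, multiplied by total copies, estimates the proper denominator. Check it by two-color fiber-FISH, classifying about a hundred virus-positive fibers per subclone, including those without flanking signal, and taking array size from the highest counts on alternating fibers. Then divide each culture's fusion RNA per cell by f × total copies, and compare subclones with the cultures as replicates.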